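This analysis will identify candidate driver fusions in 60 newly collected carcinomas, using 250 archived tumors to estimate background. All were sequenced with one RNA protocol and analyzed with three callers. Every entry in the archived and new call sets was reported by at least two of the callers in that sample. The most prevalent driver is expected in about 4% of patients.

Recurrence counts mislead when one error-prone caller's unsupported reports inflate a real fusion's frequency. These call sets contain no single-caller entries, so we will count them as they stand. For each gene pair, we will divide the number of archived patients carrying it by 250 and exclude it above 10%, which is well clear of the expected driver prevalence. Recognized pathogenic pairs will be exempt. We will verify that confirmed fusions are retained, omitting each test patient from the background.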